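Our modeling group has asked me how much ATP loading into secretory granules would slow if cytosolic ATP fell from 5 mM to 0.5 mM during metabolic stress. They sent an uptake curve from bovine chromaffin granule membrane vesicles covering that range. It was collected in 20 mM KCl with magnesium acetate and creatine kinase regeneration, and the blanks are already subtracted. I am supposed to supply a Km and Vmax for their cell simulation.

Before fitting anything, I need to ask whether these constants will transfer to a cell. The chloride concentration that best supports uptake increases with ATP. It is around 5 mM at 1 mM ATP and probably 10 to 20 mM at the top of this curve. The low ATP points therefore carry extra chloride inhibition. A Km fitted to them would describe only 20 mM chloride, and the predicted slowdown could be wrong at any other concentration.

What I need is uptake as a function of both variables.

1. I will ask what cytosolic chloride the simulation assumes.

2. I will hold ATP at 0.5, 1, 2.5 and 5 mM with creatine phosphate and creatine kinase. Pyruvate kinase is unsuitable because about 20 µM phosphoenolpyruvate halves uptake.

3. I will keep magnesium as acetate and balance salts with gluconate. A few millimolar sulfate or phosphate would cost about half the activity.

4. At each ATP level, I will run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, plus the modelers' value, subtracting matched bafilomycin blanks. This step matters most.

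5. I will fit the peaks to optimal chloride = a + b × [ATP], staying within my measured range.

6. I will follow potential with oxonol V. Most of that signal should survive where high chloride abolishes uptake, so the model should not attribute the collapse to voltage.

7. I will check a chloride-free mix with potassium acetate and nigericin. Substantial uptake should remain, so the model should not make chloride essential.

I will then report the ratio of uptake at 0.5 and 5 mM ATP at their chloride concentration, along with the full grid. The reason for the shift is unsettled, and free magnesium may contribute, so I will label this an empirical description of vesicles that needs checking in cells.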